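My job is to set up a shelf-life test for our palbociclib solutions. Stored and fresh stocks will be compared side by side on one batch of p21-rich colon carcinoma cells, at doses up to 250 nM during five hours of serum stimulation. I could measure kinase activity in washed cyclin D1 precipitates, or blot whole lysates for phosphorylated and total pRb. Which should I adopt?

Variation between cultures won't confound this, as both stocks go on the same batch. What matters is that one option tests the enzyme after separating it from the compound. A reversible inhibitor then registers only through lasting changes, and those may be confined to a subset of the captured complexes. With cyclin D1 beads, fresh drug could look as dead as spoiled drug, and I'd discard good stock.

At a dose that lowers cellular phospho-pRb, these precipitates retain their activity and T172 phosphorylation. Only the p21 pull-down shows a decline. Most of the complexes start out carrying p21, but treatment apparently leaves the active ones without it, so the two pull-downs report different things.

I'll adopt the lysate blot. I'll titrate each stock against vehicle, calculate phospho-T826 over total pRb, and pass a stored solution if its curve matches the fresh one.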